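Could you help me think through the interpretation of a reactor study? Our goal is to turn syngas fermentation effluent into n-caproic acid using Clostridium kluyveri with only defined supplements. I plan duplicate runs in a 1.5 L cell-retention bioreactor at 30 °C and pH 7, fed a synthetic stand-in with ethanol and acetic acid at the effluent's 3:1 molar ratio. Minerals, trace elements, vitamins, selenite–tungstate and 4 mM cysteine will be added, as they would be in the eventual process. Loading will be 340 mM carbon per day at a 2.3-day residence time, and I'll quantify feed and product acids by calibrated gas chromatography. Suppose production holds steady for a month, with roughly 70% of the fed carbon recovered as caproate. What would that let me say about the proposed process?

Clostridium kluyveri oxidizes some ethanol for energy and uses reverse β-oxidation to extend acetate to butyrate and then caproate. Its performance depends chiefly on substrate concentrations and ratio, pH, nutrients and product accumulation, while cell retention lets this slow grower build up a useful density.

Your feed works out to about 780 mM carbon, or roughly 290 mM ethanol and 100 mM acetate. Recovering 70% gives about 90 mM caproate, or 10.6 g/L, at around 4.6 g/L per day. At pH 7, less than 1% is in the more toxic undissociated form. A month covers about thirteen residence times, so this would be sustained production.

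Might the clean feed flatter the process? Real effluent also carries cell debris and minor products such as 2,3-butanediol. To change the conclusion, these would have to inhibit the organism substantially. However, the effluent is a dilute aqueous broth that has just supported another anaerobe, usually a clostridium, and its main solutes are the two you are supplying. Debris can be removed by routine clarification, and residual amino acids and vitamins are more likely to help than hinder. Your supplements also match the eventual process, so the stand-in has no hidden nutritional advantage.

Agreement between the runs would therefore show that C. kluyveri can continuously convert this mixture at about 70% carbon yield with only defined supplements. That is good bench-scale support for the proposed process and justifies moving on to real effluent.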